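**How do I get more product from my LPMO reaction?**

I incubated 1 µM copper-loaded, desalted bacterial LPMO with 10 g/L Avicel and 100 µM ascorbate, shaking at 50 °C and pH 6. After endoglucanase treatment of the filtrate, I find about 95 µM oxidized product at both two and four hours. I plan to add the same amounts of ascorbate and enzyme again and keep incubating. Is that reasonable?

**Best answer:** Yes, go ahead and replenish the ascorbate with your enzyme.

The time to hesitate is when a reaction stops with much of its reductant unaccounted for, such as a few hundred micromolar product from 1 mM ascorbate. There the LPMO may have been inactivated first. Fresh enzyme alone can then restart it, and more ascorbate can depress the yield, probably through peroxide damage.

You started with 100 µM ascorbate, however, and recovered 95 µM product. Since each cleavage requires roughly one ascorbate, your ratio of 0.95 accounts for essentially the whole supply. Any oxidized ends left on the Avicel, and any side reactions, only strengthen that conclusion. There is no meaningful reserve for new enzyme to use, so the ordinary reading that the reductant ran out is right.

Add 100 µM freshly prepared ascorbate and 1 µM enzyme as planned, then sample over the next few hours and correct for the added volume. Expect at most about another 100 µM product, since that is what the new ascorbate can support.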